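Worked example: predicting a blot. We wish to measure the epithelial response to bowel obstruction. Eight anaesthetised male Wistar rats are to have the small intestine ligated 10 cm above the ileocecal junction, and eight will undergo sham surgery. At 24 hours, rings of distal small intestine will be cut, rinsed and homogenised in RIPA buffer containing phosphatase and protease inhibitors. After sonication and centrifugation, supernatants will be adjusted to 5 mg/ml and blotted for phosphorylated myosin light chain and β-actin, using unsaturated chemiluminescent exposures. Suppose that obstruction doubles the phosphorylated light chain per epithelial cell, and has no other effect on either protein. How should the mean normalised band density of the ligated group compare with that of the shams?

The rings contain the whole bowel wall, so the lysate includes smooth muscle as well as epithelium. Could that contribution be negligible? It is unlikely to be, because smooth muscle is rich in myosin light chain, some of it phosphorylated even at rest. Normalising to β-actin corrects for loading but cannot separate the sources.

If epithelium supplies a fraction f of the sham phosphorylated signal, doubling that part gives a ligated-to-sham ratio of 1 + f. An illustrative share of one fifth gives only 1.2. Measuring the full response would require isolated epithelium.

The ligated mean should therefore be higher, but well short of double, and the rise could be lost in variation between rats.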